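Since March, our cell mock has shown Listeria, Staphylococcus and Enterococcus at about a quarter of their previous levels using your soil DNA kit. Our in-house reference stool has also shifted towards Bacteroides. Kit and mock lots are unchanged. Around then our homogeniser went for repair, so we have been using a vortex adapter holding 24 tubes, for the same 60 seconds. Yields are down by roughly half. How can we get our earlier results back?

The vortex adapter is almost certainly the cause. It delivers much less energy than a homogeniser, especially fully loaded, so 60 seconds leaves many Gram-positive cells intact. That explains both the lower yield and the shift towards Bacteroides.

The surest fix is to use your repaired homogeniser, or borrow the same model, at the original settings. Until then, adjust the vortex step:

- Run at full speed for at least 10 minutes, with tubes held horizontally if possible.
- Load no more than 12 tubes, and keep that number constant.
- Test 10, 20 and 40 minutes on the mock and reference stool in duplicate. Yield gives you a same-day guide, but confirm by sequencing and choose the shortest time that matches your earlier profiles.

If that falls short, try 10 minutes at 65°C in lysis buffer before beating, or keep samples frozen until the homogeniser returns. Run both controls on it before restarting, in case the repair has changed its performance.

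Please also flag everything extracted since the switch, because this bias cannot be reliably corrected in analysis. Re-extract from the original material where you can, as resequencing the same DNA will reproduce the shift, and treat any samples you cannot repeat as a separate batch.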